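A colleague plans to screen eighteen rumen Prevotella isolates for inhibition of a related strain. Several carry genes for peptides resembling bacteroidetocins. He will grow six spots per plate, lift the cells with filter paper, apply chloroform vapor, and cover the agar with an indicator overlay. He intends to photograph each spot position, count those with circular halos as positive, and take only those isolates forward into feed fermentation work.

The shared plates are fine for a first pass, but I would change the scoring. With this same procedure, Bacteroides strains making bacteroidetocin A or B often produce streaks and patches of inhibition, some well away from the producer. Your peptides may behave similarly, and allowing for that costs little. Counting only circles could lose an active isolate, while giving a patch to the closest spot could advance an inactive one.

Before lifting the cells, trace each spot on the base of the dish. After incubation, inspect and photograph the whole lawn, because close-ups would miss distant clearing. Score ordinary compact zones as you intended. Record anything ambiguous against the plate only, even where it overlaps a tracing. Do not count on spreading the spots farther apart, as no safe distance has been established. If you include a known bacteroidetocin producer as a positive control, give it a dish to itself.

The most important addition is a second round for any plate with irregular clearing. Treat all six of its isolates as possible sources, and grow each alone on two plates. Add a plate with no producer, and put it through identical blotting, chloroform exposure, and overlay. That plate tells you whether handling alone leaves holes in the lawn.

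Read the control first. If it has gaps, correct the technique and repeat. If it is even and none of the isolates clears the lawn, leave the original patch unconfirmed. If you get only compact zones, score them in the normal way. Should streaks make the plates hard to read, first try pouring without swirling, which may help if the molten agar is what moves the activity. Where stray clearing comes back only with a particular isolate, keep that isolate on separate plates and take it forward into the fermentation work.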